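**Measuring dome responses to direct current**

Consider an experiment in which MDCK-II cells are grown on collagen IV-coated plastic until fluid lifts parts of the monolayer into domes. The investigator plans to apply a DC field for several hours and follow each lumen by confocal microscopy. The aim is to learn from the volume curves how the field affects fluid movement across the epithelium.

Untreated domes deflate as the surrounding sheet migrates toward the cathode, but deflation cannot distinguish outward transport from leakage or collapse. Where PI3K inhibition stalls migration, domes inflate instead, although migration itself has not been shown to cause the shrinkage.

Treat cultures with 25 µM LY294002 for one hour at 37 °C and throughout recording. Select domes in nearly stationary regions without reference to volume, and compare them with domes given the drug but no field. Report any additional inflation as a field-driven volume response under PI3K inhibition.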